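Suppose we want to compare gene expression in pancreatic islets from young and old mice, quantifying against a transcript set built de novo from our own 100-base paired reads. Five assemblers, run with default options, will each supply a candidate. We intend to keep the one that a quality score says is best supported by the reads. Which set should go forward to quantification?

Each read is a scrap of a transcript, and related transcripts share sequence. An assembler can therefore keep many overlapping reconstructions, risking duplication, or keep few, risking broken genes. Any single score must trade one fault against the other.

The standard scores trade differently. In mice and other model organisms, RSEM-EVAL tolerates heavy duplication in a complete assembly, whereas TransRate tolerates fragmentation in a lean one. Their average rankings are nearly reversed, so the score would largely dictate your islet reference.

Because findings vary among laboratories and the scores can coincide, compute both on the same reads, keeping contigs of at least 200 bases. If one's leader falls low under the other, separate the two properties. Use rnaQUAST with the mouse annotation to count genes almost wholly covered by one contig. Gauge redundancy from duplicated BUSCOs (normally single-copy genes) and TransRate's fraction of uncovered bases.

For expression work, the least redundant of the most complete sets is worth trying. Report both scores, and let recovery and redundancy determine what you quantify against.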